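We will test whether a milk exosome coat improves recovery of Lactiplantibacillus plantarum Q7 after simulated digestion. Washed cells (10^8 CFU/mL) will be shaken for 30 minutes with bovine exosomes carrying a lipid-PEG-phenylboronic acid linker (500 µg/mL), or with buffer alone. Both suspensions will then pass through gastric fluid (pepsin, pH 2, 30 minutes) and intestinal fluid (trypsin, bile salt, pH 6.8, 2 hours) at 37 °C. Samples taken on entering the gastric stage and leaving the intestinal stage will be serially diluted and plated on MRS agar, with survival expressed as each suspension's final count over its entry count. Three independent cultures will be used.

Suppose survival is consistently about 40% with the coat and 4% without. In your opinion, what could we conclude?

We could conclude that the coating treatment improves recovery of culturable Q7 about tenfold after this simulated digestion.

One might wonder whether the coat itself kills cells or prevents colony formation. However, each suspension is compared with its own entry count, taken after coating, so any initial loss is already allowed for. Continued toxicity would lower the coated group's survival, working against the observed benefit. To produce a tenfold gain merely by removing fragile cells beforehand, coating would have to eliminate roughly 90% of them, which is unlikely with this mild treatment and would be obvious in the entry counts. A consistent 40% versus 4% across three independent cultures supports protection.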